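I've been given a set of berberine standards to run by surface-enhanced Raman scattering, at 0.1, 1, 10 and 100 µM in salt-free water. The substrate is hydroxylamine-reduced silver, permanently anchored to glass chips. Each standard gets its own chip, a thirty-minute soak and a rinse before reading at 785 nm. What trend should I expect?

Carry-over is the obvious concern, but no chip will see two standards.

The series runs to a large excess, and excess can impair a formation step, as when surplus lysine hydrochloride slows coloured product formation from glutaraldehyde, probably through its salt. In suspended silver, berberine controls which aggregates form. Signal there is missing at 0.1 µM, peaks near 1 µM and is severalfold weaker at 10–100 µM, with the strength of the 700 nm extinction band a better guide than monolayer estimates or mere clumping.

That behaviour needs particles that are free to assemble. Mine are anchored, so their arrangement is settled before berberine arrives, and dose changes how much adsorbs. I expect signal to rise and level off as the surface fills. I'll run the standards as supplied and plot the 1242–1308 cm⁻¹ band area as an ordinary saturation curve.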